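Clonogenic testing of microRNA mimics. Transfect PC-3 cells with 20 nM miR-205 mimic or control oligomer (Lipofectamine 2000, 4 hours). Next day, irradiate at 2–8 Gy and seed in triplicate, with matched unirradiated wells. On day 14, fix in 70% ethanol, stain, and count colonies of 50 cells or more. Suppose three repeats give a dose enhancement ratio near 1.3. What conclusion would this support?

The colony assay was developed on adherent, immortal cells that can be dispersed singly, grow at low density and divide fast enough for survivors to declare themselves within about two weeks. PC-3 cells meet those requirements. Their colonies can be loose, but they are countable when sparsely seeded, so the question is whether the mimic changes anything the method relies on.

One possibility is that miR-205 slows growth or lowers plating efficiency, which could look like extra killing. Your matched unirradiated wells remove that baseline effect, provided each arm is normalized to its own control. Slow survivors could still miss the threshold, but 50 cells takes only about six doublings, and 14 days allows roughly ten or more. The slowing would have to be substantial and sustained, which is unlikely with a mimic that dilutes as cells divide. That dilution does not undermine the test, because the mimic should be active the day after transfection, when the damage is delivered and repaired.

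Another possibility is that miR-205 makes the cells more epithelial and adhesive, so that they are seeded as clumps. A clump survives if any member does, however, so this would tend to hide sensitization rather than create it. Ordinary trypsinization and a look at the suspension should keep the effect small.

A reproducible ratio near 1.3 would therefore support the conclusion that the miR-205 mimic moderately radiosensitizes PC-3 cells in vitro relative to the control oligomer. Mimic-treated cells need about 23% less radiation to reach the same clonogenic survival, and you should state the survival level at which you calculated that. The result would not identify the target or mechanism, or show that endogenous miR-205 does the same in tumours.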